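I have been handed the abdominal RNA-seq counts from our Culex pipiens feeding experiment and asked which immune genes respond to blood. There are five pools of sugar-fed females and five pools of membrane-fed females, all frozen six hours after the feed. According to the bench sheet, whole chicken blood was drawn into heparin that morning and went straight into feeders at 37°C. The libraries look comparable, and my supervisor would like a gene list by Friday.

Do I need another group? I would if the meal had contained serum or plasma heated at 56°C. That treatment disables complement and alters other components, so it can change which mosquito genes respond. I would then want an unheated portion from the same donor fed alongside it.

The sheet settles this, though. The blood was fresh and whole, and warming it to 37°C does not heat-inactivate it. I will run the ordinary blood versus sugar comparison, report fold changes with confidence intervals, and describe the meal and its anticoagulant in the methods.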